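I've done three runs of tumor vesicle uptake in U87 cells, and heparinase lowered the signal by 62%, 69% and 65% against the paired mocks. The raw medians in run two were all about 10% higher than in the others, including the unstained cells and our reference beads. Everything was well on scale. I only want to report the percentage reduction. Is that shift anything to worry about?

No, that shift is nothing to worry about. The beads and unstained cells rose along with your samples, which points to a small difference in instrument sensitivity that day. A factor that multiplies every reading cancels when you divide treated by its paired mock, and everything was on scale.

For each run, subtract that day's unstained median from both the treated and mock medians, then calculate the reduction as 100 × (1 − treated/mock). If that is how you got these numbers, you can report a reduction of 65.3 ± 3.5% (mean ± SD, three independent experiments) and show the three individual points. Keep run two in, with no bead correction needed.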